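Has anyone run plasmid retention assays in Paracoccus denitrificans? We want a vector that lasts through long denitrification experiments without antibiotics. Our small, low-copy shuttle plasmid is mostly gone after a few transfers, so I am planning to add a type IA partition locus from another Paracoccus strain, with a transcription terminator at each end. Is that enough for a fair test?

Terminators stop transcription, but they do not stop ParB from spreading outward from parS. On a small shuttle plasmid, that can silence replication or resistance genes and cancel the benefit of partition.

Bracket the entire locus, including its promoter, accessory genes and parS, with single symmetric, high-affinity lac operators. Keep the replicon, marker and any reporter beyond them. Then add lacIq to the shuttle backbone. That addition is decisive, because the obstacle to ParB is LacI sitting on the operators, and your host will not supply it for you. Use media free of lac inducers.

Make four versions, with and without the locus and with and without lacIq. Grow three independent cultures of each unselected, and sample at 0, 20 and 40 generations. Retention is the share of colonies from nonselective plates that still carry the plasmid. Check copy number by qPCR too.

This approach has only slim support, from E. coli, so those controls are your test of it in Paracoccus. If the locus helps only when lacIq is present, spreading was probably concealing its activity.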